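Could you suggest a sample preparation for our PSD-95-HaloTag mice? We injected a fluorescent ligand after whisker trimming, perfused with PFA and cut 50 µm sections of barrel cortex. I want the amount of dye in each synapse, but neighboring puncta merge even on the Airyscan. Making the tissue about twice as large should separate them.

Expand in pure water without softening, since SDS/heat or protease can release the protein carrying your dye. Anchor for 1 hour in 0.033 mg/ml acryloyl-X. Infiltrate on ice with PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for 1 hour at 37°C, then give three 1-hour water washes. Intact sections in this gel stop near twofold, and PBS would give less. Results vary between labs, so check one section's size, integrity and summed fluorescence first.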